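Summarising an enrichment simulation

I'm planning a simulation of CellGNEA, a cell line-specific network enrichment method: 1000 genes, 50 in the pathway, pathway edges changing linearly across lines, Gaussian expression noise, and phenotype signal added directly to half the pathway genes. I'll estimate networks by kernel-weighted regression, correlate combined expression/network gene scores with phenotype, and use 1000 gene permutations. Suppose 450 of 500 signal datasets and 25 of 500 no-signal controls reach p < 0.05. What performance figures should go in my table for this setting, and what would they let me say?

You have 450 true positives, 50 false negatives, 25 false positives and 475 true negatives. Linear edge changes suit kernel smoothing, so could they flatter the method? That would matter for a claim about irregular networks, but your row describes this stated setting, and the phenotype signal enters the genes directly, so detection need not depend on recovering those trends precisely.

Report **90% power** (95% interval roughly 87–93%) and **5% type I error** (roughly 3–7%), equivalent to 95% specificity, with 92.5% accuracy on this balanced set. You can say that, under these simulated conditions, CellGNEA detects the pathway nine times in ten while keeping false positives at the nominal rate.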